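To find where a gene influences lifespan, worm researchers silence it in one tissue at a time. The rab-3 promoter is meant to limit silencing to neurons, but can become active in the ageing intestine, so neurons may get credit for a gut effect. Specificity established in one physiological state may lapse in another.

Exercise

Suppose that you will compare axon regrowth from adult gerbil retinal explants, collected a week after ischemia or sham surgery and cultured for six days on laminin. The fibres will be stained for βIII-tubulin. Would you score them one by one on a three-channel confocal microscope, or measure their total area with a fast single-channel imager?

Solution

The area method trusts one identifier across two states. If the altered state brings other cells under that identifier, the intended cells receive their share. Ischemia corresponds to ageing, βIII-tubulin to the promoter, and glia to the intestine. The likely error is exaggerated regeneration.

Choose the confocal. Rat explants release more Müller cells and astrocytes after ischemia, and some express βIII-tubulin, adding area without adding axons. Whether gerbils do likewise is a suspicion that double staining should settle. Use the channels for tubulin, nuclei and the glial marker GFAP. Around the whole circumference of each coded explant, count only thin, continuous, GFAP-negative axons crossing a line 200 µm out.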